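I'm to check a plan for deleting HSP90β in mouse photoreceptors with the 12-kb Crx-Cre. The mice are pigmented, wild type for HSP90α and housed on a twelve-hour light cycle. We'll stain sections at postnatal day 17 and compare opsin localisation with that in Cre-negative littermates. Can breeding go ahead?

A whole-retina blot couldn't show which cells have lost the protein, but we're using sections, so that needn't trouble me. I pause longer over relying on one identity marker to confine a manipulation, since unintended cells may share it and contribute to the outcome. In inflamed skin, macrophage markers also capture Ly6G-positive cells, whose effects then get booked to macrophages.

Our driver does reach pigment epithelium and brain. With both cytosolic HSP90s gone, it gives whorls and stunted pups, possibly because those tissues can't cope, and I'd want the 219-kb BAC-Crx-Cre.

But that requires a loss they can't tolerate. Our mice keep HSP90α, and removing β alone leaves the retina normal with either driver. I have no reason to change lines, so I'll set up the crosses as written.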